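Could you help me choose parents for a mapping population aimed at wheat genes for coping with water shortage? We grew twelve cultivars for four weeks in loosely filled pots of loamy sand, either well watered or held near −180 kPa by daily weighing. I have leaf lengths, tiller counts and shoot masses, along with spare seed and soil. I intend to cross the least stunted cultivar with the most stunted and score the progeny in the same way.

The usual approach is to cross the extremes for dry-to-wet growth ratio, but you could end up mapping the response to hard soil. Even loose loamy sand can strengthen from about 0.3 to 1 MPa on drying to −200 kPa, and 0.75 MPa shortens wheat leaves and reduces tillering despite ample water.

Before crossing, probe wet and dry pots with a penetrometer (2 mm, 30° cone). If resistance rises substantially, grow the candidates in sand columns standing in nutrient solution, with the water table 30 cm below the surface. Put about 17 kg on a 14 cm disc to give roughly 0.75 MPa, and use foam dummies for controls at about 0.2 MPa.

Compare each cultivar's loaded-to-control leaf length ratio with its dry-to-wet ratio. Matching ratios and rankings suggest that your cross would mainly segregate for sensitivity to root impedance. This evidence is indirect and may not extend to tillering or yield. To target water shortage, rescreen in vermiculite, which barely hardens, and choose parents that differ there.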